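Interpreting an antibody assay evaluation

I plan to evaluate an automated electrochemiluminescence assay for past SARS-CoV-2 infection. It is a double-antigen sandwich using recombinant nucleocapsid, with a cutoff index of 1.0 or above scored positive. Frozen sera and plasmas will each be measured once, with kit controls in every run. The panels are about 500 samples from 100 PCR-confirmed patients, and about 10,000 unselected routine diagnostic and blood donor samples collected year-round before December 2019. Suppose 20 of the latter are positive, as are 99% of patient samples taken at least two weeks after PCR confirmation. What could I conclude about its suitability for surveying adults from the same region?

Twenty positives among 10,000 pre-pandemic samples give a specificity of 99.8%, with a 95% interval of roughly 99.7 to 99.9%.

Antibodies to common-cold coronaviruses could bind the related nucleocapsid and bridge the two assay antigens. However, most adults have met these viruses, so a large, unselected, year-round panel already contains thousands of exposed people, including recent winter infections. Even if cross-reaction caused all 20 positives, its contribution would be 0.2%. It would have to be about five times commoner in the survey to rival a 1% prevalence, which is unlikely among adults from the same region. Its effect is already included in the measured specificity.

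Sensitivity is less tightly established, because the late samples come from at most 100 people, and mild or long-past infections may give weaker signals. A fall from 99% to 90% would make a true prevalence of 10% read as about 9.2%, including false positives. That is a modest underestimate, although surveys long after infection would need later follow-up samples to size any waning.

True and false positives can then be compared per 10,000 adults. At 10% prevalence there would be about 990 true against 18 false, a positive predictive value of 98%. At 5% there would be 495 against 19, or 96%, and at 1% there would be 99 against 20, or 83%. Only near 0.2% prevalence do the two become equal.

The assay would therefore be suitable for surveying adults in this region, with about 99.8% specificity and about 99% sensitivity from two weeks after PCR confirmation in patients like those tested. Prevalence should be corrected for both figures, and individual positives merit a second assay if prevalence is around 1% or lower. Very recent infections will be undercounted, while spike-only vaccination will not register as infection.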